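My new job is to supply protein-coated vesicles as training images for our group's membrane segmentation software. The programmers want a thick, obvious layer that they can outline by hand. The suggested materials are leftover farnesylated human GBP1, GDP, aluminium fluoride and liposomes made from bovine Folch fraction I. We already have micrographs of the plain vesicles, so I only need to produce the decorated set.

With that recipe, I would probably be labelling free GBP1 discs and stacks as coated vesicles. The protein prefers its own polymers to Folch membranes, despite their negative charge, and adding phosphatidylserine or PI(4,5)P2 will not help. I will switch to brain polar lipid extract, keeping Folch with 25% cholesterol as my fallback.

Since other labs report varying outcomes, I will verify that activation increases FRET between labelled protein and labelled lipid. Then I will annotate only fringes that follow a membrane, using a protein-only reaction to learn which shapes to reject.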